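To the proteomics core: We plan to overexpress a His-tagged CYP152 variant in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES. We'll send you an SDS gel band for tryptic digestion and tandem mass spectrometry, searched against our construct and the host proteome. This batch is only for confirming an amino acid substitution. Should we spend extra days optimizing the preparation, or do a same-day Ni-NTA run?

Chaperone contamination needn't trouble you, because the search will assign those peptides to the host.

Your plan does resemble those in which an overproduced enzyme is purified on the assumption that its cofactor is in place. CYP152s can emerge from supplemented cultures about half empty, which is why people who want active enzyme incubate the lysate with hemin for 16 hours first. Yours may well be just as empty.

For that to mislead anyone, however, the measurement has to depend on bound heme. You are asking about the polypeptide, which has the same sequence either way. SDS unfolds it and releases the heme, so loaded and unloaded molecules give us the same peptides.

Choose the same-day run, with no hemin incubation. Clarify the lysate, bind it to Ni-NTA, wash with 50 mM imidazole and elute with 250 mM. Then run the gel and send us the band.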